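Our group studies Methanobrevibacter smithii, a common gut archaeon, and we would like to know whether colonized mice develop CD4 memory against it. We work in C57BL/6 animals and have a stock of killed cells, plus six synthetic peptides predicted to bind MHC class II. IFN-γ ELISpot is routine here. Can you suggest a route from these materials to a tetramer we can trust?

Use the peptides to immunize and save the killed archaea for the recall wells. Injecting whole organisms is likely to divide the response among many epitopes, so a useful peptide could look negative. Peptide priming makes its T cells plentiful enough for you to test whether presenting cells generate that epitope from the organism.

1. Review the candidates. Abundant surface or secreted proteins are the best prospects. Cleaved signal peptides are poorer ones, and a strong second binding register makes a tetramer ambiguous.
2. Assign one peptide to each group, so that any response to whole cells can be traced to it. Give 100 µg subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. Control mice get the same mixture without peptide.
3. Collect draining nodes and spleens on day 12. Combine 500,000 purified CD4 cells with 300,000 irradiated naive splenocytes in each well.
4. Run five separate conditions: the immunizing peptide at 25 µg/mL, killed archaea, an irrelevant peptide, ConA and no antigen. Try several archaeal doses to find the clearest gap between primed and control mice. Develop the IFN-γ spots roughly 46 hours later.
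5. Deduct the no-antigen background. A candidate passes only if primed mice exceed controls for both the peptide and the archaea. Even a huge response confined to peptide wells gives no evidence of natural presentation.
6. Build tetramers from two passing candidates if funds allow, since passing does not guarantee specific staining.
7. Colonize mice by your usual route and magnetically enrich binders from mesenteric nodes. Accept a tetramer if CD44-high CD4 binders outnumber those in sham-treated mice and CD8 cells barely stain.

This plan is borrowed from limited work with bacteria, so treat the first round as a pilot, and be prepared for all six to fail. The ELISpot shows what can be presented from cultured cells. Only step 7 shows what colonization actually primes.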